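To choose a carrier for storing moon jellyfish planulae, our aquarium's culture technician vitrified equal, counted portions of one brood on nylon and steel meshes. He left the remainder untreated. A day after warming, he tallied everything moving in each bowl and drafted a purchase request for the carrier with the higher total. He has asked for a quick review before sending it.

The totals cannot justify a purchase yet. Coral larvae apparently can fragment during vitrification and warming into small but normal-looking swimmers. Whether jellyfish do so is uncertain, but a higher tally might reflect more breakage.

He should recount, keeping only directional swimmers shaped like untreated planulae, and measure an unbiased sample of around 100 from each carrier and from the untreated remainder. Volume is approximately π × length² × width/6. If the distributions match, the revised counts can guide his choice. Where swimmers are substantially smaller, he cannot equate each with one surviving planula.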